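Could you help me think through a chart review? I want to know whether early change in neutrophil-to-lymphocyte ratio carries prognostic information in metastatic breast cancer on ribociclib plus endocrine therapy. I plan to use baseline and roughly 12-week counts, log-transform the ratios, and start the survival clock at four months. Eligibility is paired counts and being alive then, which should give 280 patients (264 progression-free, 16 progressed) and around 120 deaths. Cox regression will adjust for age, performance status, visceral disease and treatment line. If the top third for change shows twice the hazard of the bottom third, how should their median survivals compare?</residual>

The top third's median survival should be roughly half the bottom third's, measured from the four-month landmark. For illustration, 60 months in the bottom third would correspond to about 30 in the top.

With a constant hazard, median survival equals 0.693 divided by that hazard, so doubling one halves the other. If hazards rise over time, the top third's median will be somewhat more than half. With 120 deaths among 280 patients, the bottom third may not reach its median, in which case you can compare survival at a fixed time.

Could the 16 patients who had already progressed account for the difference, through worsening disease raising their ratios? They make up under 6% of the cohort and can supply at most 16 deaths. Even if all fell in the top third and died promptly, with no association among everyone else, a rough calculation gives a hazard ratio of about 1.5. They could contribute to a doubling, but would not plausibly explain all of it, so your result would support early change being prognostic.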